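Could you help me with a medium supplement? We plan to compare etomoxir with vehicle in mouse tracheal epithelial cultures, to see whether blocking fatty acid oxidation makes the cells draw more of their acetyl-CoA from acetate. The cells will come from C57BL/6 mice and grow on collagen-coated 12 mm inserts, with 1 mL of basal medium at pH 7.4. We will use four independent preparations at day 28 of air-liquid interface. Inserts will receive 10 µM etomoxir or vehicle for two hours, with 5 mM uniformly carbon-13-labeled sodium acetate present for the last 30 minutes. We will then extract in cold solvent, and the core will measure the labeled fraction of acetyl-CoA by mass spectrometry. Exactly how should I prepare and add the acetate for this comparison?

What does the obvious preparation look like? I would make a concentrated aqueous stock and spike it into the basal medium, leaving the etomoxir in place and the apical surface dry.

Could that disturb pH or tonicity? Sodium acetate is only weakly basic, and with a pKa near 4.8 it stays almost entirely ionized at pH 7.4. It adds about 2 × 5 = 10 mOsm/L, a modest change shared by both arms.

Will it reach the cells? The insert is porous and these cultures normally feed from below, so I see no reason to flood the surface.

Could 5 mM swamp the comparison? It exceeds circulating acetate and might push labeling toward a ceiling. However, glucose and other fuels continue to supply unlabeled acetyl-CoA, so I expect room for an increase. The result will describe acetate use when acetate is plentiful.

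Is the sodium really harmless? Airway cells spend ATP transporting it, but the addition is small against the medium's sodium and is matched between arms. I need no separate salt control.

What about swapping in fresh labeled medium instead? That would replenish glucose and remove accumulated lactate just as labeling begins, potentially shifting the competing carbon sources. A small spike avoids this.

Could etomoxir change the fraction without increasing acetate consumption? Yes, removing unlabeled input would do that, but your question concerns acetate's share, which is what you measure.

I would therefore use the ordinary spike. Dissolve 42.0 mg of anhydrous sodium [U-13C2]acetate in culture-grade water to a final 1.00 mL: 42.0 mg ÷ 84.0 mg/mmol = 0.500 mmol, giving 500 mM. Filter through 0.22 µm and freeze aliquots at −20 °C. Ninety minutes after starting etomoxir or vehicle, add 10.1 µL of warmed stock to the existing 1 mL of basal medium: 500 mM × 10.1 ÷ 1,010.1 = 5.0 mM. Rock gently to mix, return to the incubator, and stagger additions so every insert is extracted exactly 30 minutes later.

I am confident in this preparation, and moderately confident that etomoxir will raise the labeled fraction.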